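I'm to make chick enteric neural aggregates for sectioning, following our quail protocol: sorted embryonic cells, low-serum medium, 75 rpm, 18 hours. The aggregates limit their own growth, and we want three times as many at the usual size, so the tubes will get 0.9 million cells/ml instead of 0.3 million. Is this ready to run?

I'm raising the input to a self-assembling system and expecting only the count to respond. But a brake on growth doesn't ensure that every cluster grows far enough to meet it. If crowding starts many clusters together, and they merge poorly, they may run out of material while still small.

That untested explanation may be why quail aggregates, similar in diameter from about 0.17 to 0.5 million cells/ml, come out smaller at higher densities. For chick it's only a suspicion, but I could end up with a surplus of aggregates, mostly undersized.

Since self-limiting growth won't guarantee the size, I'll set up three times as many tubes at 0.3 million, counting after recovery from sorting. Before adopting 0.9 million, I'll pilot both densities across independent preparations, sizing at least 50 aggregates each and tiling whole samples for counts. If chick behaves like quail, diameter should fall and number should more than triple.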